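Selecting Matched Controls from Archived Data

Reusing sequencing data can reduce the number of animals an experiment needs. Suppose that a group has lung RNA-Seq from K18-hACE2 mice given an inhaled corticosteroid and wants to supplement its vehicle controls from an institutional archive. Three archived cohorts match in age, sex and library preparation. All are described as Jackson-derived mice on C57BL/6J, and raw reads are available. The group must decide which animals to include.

The usual approach is to match on strain and supplier, which can silently mix mice with and without functional NNT. K18-hACE2 originated on C57BL/6J × SJL/J. An entire Jackson-derived cohort may carry intact Nnt, and a backcrossed colony may contain both kinds. A background difference could then pass for a drug effect.

Genotype each treated and control animal first. Because the deleted allele is still transcribed, work from raw reads. Count pairs in which either mate has an exact 31-base match to exon 2 or to exon 9, keeping separate totals. Take both exons from a full-length transcript and confirm that exon 9 is inside the deletion.

Carriers show both exons clearly. For an animal without exon 9 reads, calculate:

Expected count = exon 2 count × (exon 9/exon 2 in similarly prepared carriers) ÷ 2.

Call homozygous deletion only if this comfortably exceeds five. Otherwise, use PCR or record it as unknown.

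Then choose controls whose genotypes overlap those of the treated mice. Model genotype where it varies independently of cohort and treatment, and report confounding elsewhere. Matching Nnt does not prove identical backgrounds.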